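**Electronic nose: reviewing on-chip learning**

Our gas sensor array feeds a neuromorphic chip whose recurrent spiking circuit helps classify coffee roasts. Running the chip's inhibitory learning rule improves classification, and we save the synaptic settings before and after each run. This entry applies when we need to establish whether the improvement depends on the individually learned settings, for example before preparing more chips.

1. Calculate g, the mean inhibitory charge per spike divided by the excitatory equivalent, for both saved configurations. If it barely changed, this procedure adds little.

2. Load random weights from the initial distribution, multiply inhibition by g_trained/g_initial, and disable learning. This is the decisive control, because the right balance alone can restore almost the entire gain.

3. Do not substitute shuffled or resampled learned weights. Either can deprive busy neurons of their fitted inhibition, so failure would not prove that learning individual settings was necessary.

4. Replay identical sensor recordings. Compare rates, spike interval variability, correlations, and leading principal component variance with the trained chip's, and tune g on these if needed, since a fair test requires similar dynamics.

5. Refit each frozen configuration's readout so that none is handicapped. Using held-out accuracies over several seeds, compute (trained − matched) / (trained − initial), the share that balance cannot explain.

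6. Repeat with closely related roasts before dropping on-chip learning, because success on an easy task may not carry over.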